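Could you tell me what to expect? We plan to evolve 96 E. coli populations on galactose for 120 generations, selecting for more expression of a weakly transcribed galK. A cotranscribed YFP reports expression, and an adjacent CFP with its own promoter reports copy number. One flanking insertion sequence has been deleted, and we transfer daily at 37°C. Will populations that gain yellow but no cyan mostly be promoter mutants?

Consider what a clone must do to register as amplified. It has to copy galK, and it also has to copy something it has no use for. Whenever detection carries an added condition, real cases that fail it get counted as negatives. Embryologists meet this in the late chick tailbud, where retinoic acid signalling is active but the gene usually stained to reveal it responds only weakly.

Galactose rewards a duplication whether or not it reaches CFP. One that stops short raises expression and leaves cyan alone, so your tally will lean towards promoter mutants. The share depends on your promoter and selection, but hidden amplifications could be most of that class.

Deleting the repeat closes only the commonest route. Duplications still form without repeats, can outcompete promoter substitutions, and can exclude even the nearest neighbour. Raised cyan therefore supports amplification, while unchanged cyan leaves copy number unknown. Streak each candidate population, pick a bright and an ancestral-looking colony, and keep unselected growth brief, since extra copies collapse. Measure galK by qPCR against a distant single-copy locus, relative to the ancestor, and sequence the promoter in those same clones.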